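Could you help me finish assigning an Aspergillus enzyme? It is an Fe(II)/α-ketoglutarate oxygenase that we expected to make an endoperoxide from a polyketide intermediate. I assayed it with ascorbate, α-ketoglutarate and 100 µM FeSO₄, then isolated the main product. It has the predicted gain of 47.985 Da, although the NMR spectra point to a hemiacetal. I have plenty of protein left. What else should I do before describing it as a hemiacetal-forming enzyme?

Such spectra can arise when an enzyme releases an endoperoxide and free Fe(II) in the buffer rearranges it. The formula is unchanged, so your accurate mass cannot exclude this. Direct evidence for that route is sparse, but you can test it.

1. Most importantly, leave out the FeSO₄. Use protein prepared without chelators, since its own iron may suffice. Keep everything else constant, and run your present recipe alongside.
2. Quench both without acid and compare retention times at +47.985 Da. If a different peak appears in place of the hemiacetal, isolate it from a larger unsupplemented reaction.
3. Give a portion Fe(II) and ascorbate without enzyme. Formation of your hemiacetal would support an artifact.
4. Record NMR spectra, then try hydrogenolysis over palladium on carbon. Opening the peroxide should add 2.016 Da, although rearrangement or mixtures may obscure this.
5. Check cofactor dependence with 1 mM EDTA and, separately, without α-ketoglutarate. Tightly held iron can resist chelation.

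If omitting iron abolishes turnover, reload the protein with iron and desalt it. If the hemiacetal forms either way, the supplement is not responsible.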